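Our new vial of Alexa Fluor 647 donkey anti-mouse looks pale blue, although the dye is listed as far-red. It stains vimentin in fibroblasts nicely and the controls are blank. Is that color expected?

Yes, pale blue is normal for Alexa Fluor 647. The dye absorbs orange and red light, peaking near 650 nm, so the light that passes through the solution looks blue. "Far-red" describes its fluorescence, which peaks near 670 nm and is hard to see by eye. With good vimentin staining and blank controls, your vial is working as it should, so keep it protected from light and carry on at the same dilution.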